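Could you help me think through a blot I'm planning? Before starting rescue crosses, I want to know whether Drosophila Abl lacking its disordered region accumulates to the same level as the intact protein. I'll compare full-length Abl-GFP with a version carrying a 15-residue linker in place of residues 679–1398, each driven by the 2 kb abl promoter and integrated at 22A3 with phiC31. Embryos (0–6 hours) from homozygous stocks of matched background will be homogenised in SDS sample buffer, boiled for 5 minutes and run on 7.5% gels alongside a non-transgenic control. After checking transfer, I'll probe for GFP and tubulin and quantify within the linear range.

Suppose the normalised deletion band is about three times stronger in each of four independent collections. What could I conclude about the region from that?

Let's put the two lanes side by side and ask what differs besides the region. Chromosomal surroundings can change transgene expression severalfold, which would matter with random insertions. Here, though, both constructs sit at 22A3 with the same promoter, copy number and background. The site's influence is shared and should cancel in our ratio.

Size doesn't cancel so neatly. We have removed a net 705 residues, taking the fusion from roughly 200 kDa to roughly 125 kDa. The GFP epitope is identical, but larger proteins leave a gel more slowly, and tubulin can't correct for that. To create the whole result, full-length protein would have to reach the membrane only a third as efficiently as the deletion. A poor transfer can do that, but it would leave substantial high molecular weight protein and marker in the gel, which our transfer check should reveal. With a 7.5% gel and good transfer around 200 kDa, a modest bias is plausible, while a threefold one is unlikely.

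We can also ask whether the proteins are extracted equally, since Abl associates with the cytoskeleton and disordered regions are easily clipped. We would need to lose about two thirds of the full-length protein selectively. Homogenising directly in SDS and boiling solubilises both forms and gives proteases little time, so that is unlikely too.

We can therefore conclude that replacing residues 679–1398 raises steady-state Abl-GFP roughly threefold in early embryos, which means the region normally limits accumulation. The blot doesn't tell us whether it acts through protein degradation, or whether its coding sequence affects mRNA abundance or translation. We can go ahead with the rescue crosses, remembering that the deletion supplies more protein, which could mask reduced activity or contribute phenotypes of its own.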